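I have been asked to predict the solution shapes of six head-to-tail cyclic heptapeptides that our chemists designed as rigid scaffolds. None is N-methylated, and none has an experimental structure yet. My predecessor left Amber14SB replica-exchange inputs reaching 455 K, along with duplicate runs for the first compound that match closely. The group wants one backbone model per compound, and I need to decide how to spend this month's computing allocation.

Across different simulation protocols, a small ring's native cluster tends to reappear, whereas spurious clusters usually change. Matching duplicates cannot make that distinction for me, because both may be waiting on the same concerted ψ flip, even at 455 K. I will therefore spend the allocation on variety.

I need four protocols in generalized Born solvent: Amber96 and Amber14SB, each with replica exchange (eight replicas, 1 μs each) and simulated tempering (10 μs, 300–500 K). After dropping the first 10%, I will take equally many 300 K frames from each and align their backbones. Then I will retain the coordinate principal components covering 80% of the variance, cluster with HDBSCAN, and hand over the centroid of the biggest cluster.

If the inherited conformation appears under just one protocol, I will inspect its torsions for return crossings and see whether a hotter ladder depletes it.

This mostly insures me against an unlucky protocol. The pooled fractions will not be equilibrium probabilities, and validation is limited, so I will request NMR on one compound.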